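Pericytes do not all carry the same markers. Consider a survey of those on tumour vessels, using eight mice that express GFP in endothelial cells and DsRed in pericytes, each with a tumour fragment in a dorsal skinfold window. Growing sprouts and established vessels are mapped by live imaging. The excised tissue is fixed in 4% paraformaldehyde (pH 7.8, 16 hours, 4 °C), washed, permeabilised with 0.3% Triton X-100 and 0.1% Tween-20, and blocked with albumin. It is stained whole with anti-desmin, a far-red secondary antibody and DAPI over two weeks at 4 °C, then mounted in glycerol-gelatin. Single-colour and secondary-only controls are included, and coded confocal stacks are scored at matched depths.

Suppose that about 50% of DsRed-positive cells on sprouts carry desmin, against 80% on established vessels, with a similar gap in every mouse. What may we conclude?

Consider what a pericyte goes through between the last live image and the confocal scan. At excision it loses its blood supply and starts to become hypoxic, then cools as formaldehyde diffuses in. Could a cell on a fragile sprout lose its desmin in that interval? To produce this gap, nearly four in ten otherwise positive sprout cells would have to become undetectable. Desmin forms stable intermediate filaments, and thin window tissue is penetrated quickly, so this is unlikely with ordinary prompt fixation. Once crosslinked, the cell cannot mature, migrate or change its expression during the two weeks of staining.

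Its identifying labels must also survive, since losing GFP or DsRed would prevent you from matching it to the live map. Both chromophores sit inside robust protein barrels, and here they meet slightly alkaline fixative, mild detergent, cold storage and an aqueous mountant, with no solvent dehydration. Crosslinking holds the proteins in place. Some dimming is likely, but it would have to hide many cells, selectively by vessel type and desmin status, to create your result. Nothing in these steps suggests that.

Finally, the cell waits for antibody to reach it. Uneven access could make a buried cell look negative, but long incubation in permeabilised tissue and scoring at matched depths leave little room for a 30-point bias. If anything, the thicker matrix around established vessels would reduce their staining and narrow the gap.

You can conclude that DsRed-labelled pericytes in this tumour model are heterogeneous for detectable desmin, and that it is consistently less common on growing sprouts, at about 50% against 80%. Desmin alone would therefore miss about half of the labelled pericytes on sprouts and a fifth on established vessels. This fits acquisition of desmin as vessels mature, although a single endpoint cannot distinguish that from recruitment of different pericyte subsets.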